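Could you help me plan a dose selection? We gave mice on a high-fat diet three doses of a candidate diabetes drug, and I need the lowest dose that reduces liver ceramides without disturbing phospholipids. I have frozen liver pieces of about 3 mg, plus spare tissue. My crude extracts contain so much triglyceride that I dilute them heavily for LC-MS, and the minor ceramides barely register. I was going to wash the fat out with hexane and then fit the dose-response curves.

Your curves depend on how much water is in the methanol during that wash. The familiar choice, 95% methanol, retains phospholipids, but ceramides behave like cholesterol and shift into the hexane. Compared with anhydrous methanol, expect over half their signal to disappear at 5% water and about a quarter at 2%, with no evident protection for shorter chains. Drug-lowered ceramides could drop below your quantification limit and hide the differences between doses. About 2% water already clears most triglycerides and cholesteryl esters.

1. Add class-matched standards, including a deuterated ceramide, before extraction. They correct for losses but cannot bring back a vanished peak.
2. Prepare the methanol phase by making 2.0 mL of water up to 100 mL with anhydrous methanol.
3. Give each dried extract 1 mL of this and 2 mL of hexane. Vortex three times for 30 seconds each, and centrifuge for five minutes.
4. Save the upper hexane layer. Dry the lower layer under nitrogen at 30°C, reconstitute it, and dilute less than you do now.

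Those loss estimates come from pancreas, so try the procedure on spare fatty liver before committing your samples. Partition a pool in triplicate at 0%, 2% and 5% water and analyze both layers. For each class, calculate f = M/(M + H), where M and H are the methanol and hexane amounts corrected for dilution and response. Confirm that the standards track the native lipids, and adopt the least water that removes enough fat.

If ceramides remain weak, back-extract the hexane with fresh methanol phase. In theory, n equal extractions recover 1 − (1 − f)^n, but recheck triglyceride carryover. Avoid extra hexane washes, which should cost more ceramide.

Then process every dose group identically and fit the curves to standard-corrected amounts.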